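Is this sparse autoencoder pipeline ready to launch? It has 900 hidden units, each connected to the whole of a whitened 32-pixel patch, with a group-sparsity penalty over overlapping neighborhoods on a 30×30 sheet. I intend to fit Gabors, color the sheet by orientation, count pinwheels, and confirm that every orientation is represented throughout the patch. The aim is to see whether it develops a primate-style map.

Best answer. Nothing in your setup tells a unit where to look on the basis of where it sits. Whenever placement depends only on shared activity, separate neighborhoods are free to handle the same part of the input. Each can be internally uniform while their overlay is a jumble.

This happens in topographic ICA, which has grid pinwheels but salt-and-pepper orientations across the image. Your penalty groups units in a similar way, so I'd suspect it here, though only a test will tell. You could end up reporting a likeness to V1 that exists only on the sheet. The coverage check won't warn you, because scrambled maps cover the patch very well.

A sheet can substitute for cortex only if it is smoothly retinotopic, so add a visual-space map before launching. Remove units whose mean absolute fit error is over 12.5% of the filter's range. Draw the others at their receptive-field centers, with a cyclic orientation color scale and no smoothing.

Then split them into four orientation ranges, repeating with five and six. Histogram each class's centers in about as many bins as it has members, and rank its Kullback–Leibler divergence from even occupancy among 10,000 matched uniform random sets. A middling rank means no detectable domains, and the bottom 5% means more even spacing than chance. Count pinwheels only if the rank is high and the clustering also beats orientation-shuffled controls.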